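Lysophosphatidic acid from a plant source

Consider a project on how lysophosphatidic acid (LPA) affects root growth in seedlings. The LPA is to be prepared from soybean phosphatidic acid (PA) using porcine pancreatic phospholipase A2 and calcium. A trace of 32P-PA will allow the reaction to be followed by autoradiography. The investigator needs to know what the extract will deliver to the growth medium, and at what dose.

An autoradiograph displays only the lipids that retain phosphate, so even a single product spot establishes neither purity nor full conversion to LPA. When commercial bee venom enzyme is used on a fluorescent, ether-linked PA, a product with the mobility of monoglyceride can appear. Whether pancreatic enzyme and soybean PA behave similarly is unknown, and since the roots will meet everything in the extract, a pilot is warranted.

Incubate unlabelled PA under the planned conditions in two tubes, omitting the enzyme from one. Chromatograph the extracts together in hexane/diethyl ether/acetic acid (about 60:40:1), beside the smallest quantity of monoglyceride that would matter to the experiment. After primuline staining, this standard must be visible and separate from the origin. Raise the proportion of ether if it is too close.

Monoglyceride in both extracts calls for a check of the substrate and handling. Its presence only with enzyme calls for purifying the LPA, while its absence from both allows the preparation to go ahead. Then set the dose from the recovered LPA, dividing its own radioactivity by the decay-corrected specific activity of the starting PA.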